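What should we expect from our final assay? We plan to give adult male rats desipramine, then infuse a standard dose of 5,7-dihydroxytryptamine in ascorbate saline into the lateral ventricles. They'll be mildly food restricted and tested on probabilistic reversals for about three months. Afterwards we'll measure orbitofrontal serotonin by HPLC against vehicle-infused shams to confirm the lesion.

A lone assay months after treatment always makes me ask whether the system could restore itself in the meantime, leaving nothing to find. That requires a surviving source of repair. When this compound goes directly into orbitofrontal cortex, the serotonin cell bodies in the raphe are largely spared. A deficit of about 80% at three weeks can then vanish by about three months, probably through axonal regrowth, and verification needs a separate cohort collected during the critical tests.

You are infusing into the ventricles, however. That route damages the cell bodies too, and its depletion is known to outlast behavioral testing. Expect a large deficit, plausibly 80% or more. Go ahead with the terminal assay in the tested rats, comparing their raw concentrations with those of your shams.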